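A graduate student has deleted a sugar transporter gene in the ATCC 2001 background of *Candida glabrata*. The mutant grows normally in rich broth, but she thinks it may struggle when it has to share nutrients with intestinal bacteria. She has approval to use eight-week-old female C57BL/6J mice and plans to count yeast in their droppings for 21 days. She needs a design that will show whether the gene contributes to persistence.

Most people would first add antibiotics and look for about 10⁵ CFU/g. To see why that falls short, consider what produces a count.

Gut burden reflects yeast growth minus losses, with resident bacteria restraining growth. Antibiotics relax that restraint, potentially erasing the mutant's disadvantage. It follows that acclimated mice should have standard chow and plain water from arrival, in filter-top cages, without antibiotics or immunosuppression.

With competitors present, the balance can tip either way. One gavage of 10⁸ cells can leave roughly 10³ CFU/g in the cecum at three weeks, but that evidence comes from one facility. Elsewhere, similar doses can disappear within a week, and a twentyfold smaller dose can be mostly gone in two. The reason is unknown, so she must first pilot 10⁸ wild-type cells across several cages, with separately housed buffered-saline controls.

Early stool contains inoculum that is merely passing through, so establishment must be judged from a later plateau. She should sample each mouse on days 1, 3, 7, 10, 14, 17 and 21, then collect the cecum. Each sample is weighed, homogenized and spread on chromogenic Candida agar.

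The mass reaching a plate is sample mass × plated volume ÷ (homogenate volume × dilution factor). Dividing colonies by that mass gives:

CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × sample mass in grams).

Plating 0.1 mL from 50 mg in 1 mL delivers 0.005 g. One colony thus sets a limit of 200 CFU/g, and 10³ CFU/g gives only five. She needs undiluted homogenate, with extra plates or less buffer when colonies are scarce.

The pilot passes if most mice plateau and remain positive on day 21 while controls stay negative. She can then compare strains by both log CFU/g and fraction positive, since a defect may appear as clearance. If it fails despite viable inoculum and sensitive plating, clearance is probably real. Ampicillin at 1 mg/mL in drinking water then becomes an option, at the cost of an altered microbiota.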